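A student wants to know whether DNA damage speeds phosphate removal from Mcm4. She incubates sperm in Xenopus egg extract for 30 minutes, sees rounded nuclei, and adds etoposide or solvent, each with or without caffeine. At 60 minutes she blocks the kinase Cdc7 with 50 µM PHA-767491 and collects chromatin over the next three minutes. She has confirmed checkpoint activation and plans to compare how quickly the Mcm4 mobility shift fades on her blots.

Question 1. Could faulty nuclear assembly undermine her comparison?

Answer. That problem arises when etoposide meets sperm that are still decondensing. Topoisomerase II becomes trapped, nuclei remain small, and less Cdc7 binds whether or not the checkpoint operates. Her nuclei formed before treatment, so she can proceed as planned.

Question 2. How should she analyse the blots?

Answer. She should separate each Mcm4 band into two equal halves, compute 100 × upper signal / total signal, and plot this against time after PHA-767491. Similar starting values would be unsurprising, because active Cdc7 normally masks the extra phosphatase activity. With the kinase blocked, a steeper decline indicates faster dephosphorylation.

Question 3. What may she conclude if etoposide accelerates the decline and caffeine prevents this?

Answer. She may take the ordinary reading that the acceleration requires checkpoint signalling. Adding 1.2 µM inhibitor-2 would test whether protein phosphatase 1 is responsible. Because results elsewhere are mixed, she should confirm the finding with independently prepared extract.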